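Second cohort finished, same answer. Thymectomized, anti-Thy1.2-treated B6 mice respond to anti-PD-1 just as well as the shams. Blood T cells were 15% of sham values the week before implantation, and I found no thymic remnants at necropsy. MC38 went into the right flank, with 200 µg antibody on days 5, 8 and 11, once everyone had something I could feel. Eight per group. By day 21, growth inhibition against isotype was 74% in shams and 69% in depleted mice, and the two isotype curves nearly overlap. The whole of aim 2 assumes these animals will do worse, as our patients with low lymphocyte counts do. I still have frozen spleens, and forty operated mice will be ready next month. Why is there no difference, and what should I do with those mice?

My best bet is that your mice still have enough T cells for an easy task. MC38 is immunogenic, day 5 tumors are tiny, and a few responding clones can expand enough to control them. Both cohorts agree, so I would make the challenge harder before repeating it.

The depletion may also be weaker than it looks. Thymectomy stops new output, but survivors proliferate and become memory-like cells that can respond vigorously, and antibody clears blood better than tissues. Your overlapping isotype curves don't settle this, since untreated MC38 can outgrow even an intact response.

Start with the spleens. If frozen as viable cells, stain for CD3, CD4, CD8, CD44, CD62L, Foxp3 and p15E tetramer, avoiding Thy1.2 for gating. If snap frozen, try CD3 and CD8 staining on sections. Near-normal CD8 abundance suggests rebound or tissue sparing, while persistent depletion favors the easy tumor explanation. Disproportionate Treg loss could also be compensating.

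For the forty mice, I would do this:

- Pilot later dosing now in intact mice and any spare depleted ones, starting at about 80, 150 or 200 mm³, since larger MC38 responds in some labs but not others. Aim for 40 to 50% inhibition in intact mice.
- If larger tumors don't respond, or both hosts respond equally, pilot chemoradiotherapy, which probably releases antigen and makes T-cell expansion limiting. Give all arms 12 Gy locally to 100 to 150 mm³ thigh tumors plus 4 mg/kg intraperitoneal cisplatin, then antibody 2, 5 and 8 days later. Separation isn't assured, so confirm that anti-PD-1 adds benefit in intact mice first.
- Count blood CD4 and CD8 cells with beads before implantation and at first dose. If they have rebounded before implantation, deplete again and allow about three weeks for clearance, since residual antibody could kill responding cells.
- Assuming half are shams, keep four groups of ten, randomize at the chosen size, and give the same three 200 µg doses.
- Test the depletion by treatment by time interaction on log volumes, and follow regrowth, which day 21 can miss. Ten per group will only detect a large difference.
- Get absolute PD-1-positive CD8 counts in tumors and draining nodes, since bystanders can keep tumor totals normal.

If persistently depleted mice still respond equally, move to graded T-cell reconstitution of TCRα knockout hosts. I would also reword aim 2 to ask whether numbers are limiting, because low counts in patients may reflect disease burden, steroids or prior treatment.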